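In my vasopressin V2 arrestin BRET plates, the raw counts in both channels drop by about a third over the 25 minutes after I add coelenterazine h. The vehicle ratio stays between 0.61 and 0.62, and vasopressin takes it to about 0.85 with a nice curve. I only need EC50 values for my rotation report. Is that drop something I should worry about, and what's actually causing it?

No, that drop is normal and your EC50 values should be fine. Luciferase consumes coelenterazine h, and the substrate also oxidises spontaneously in buffer, so light output fades. Losing a third over 25 minutes is unremarkable.

Both channels fall together because the acceptor gets its energy from the same luciferase reaction, so the decay cancels in the ratio. Your steady vehicle value of 0.61 to 0.62 shows that this is working. It would only matter if counts approached the background from wells without luciferase, where ratios become noisy and drift.

For the report, use the same time after vasopressin addition on every plate, ideally once the response has levelled off, or average a few reads on that plateau. Subtract the vehicle ratio and fit a four-parameter logistic curve against log concentration. Fit each independent experiment separately, aiming for at least three, then give the mean pEC50 with its error and the corresponding EC50. State the stimulation time too, since apparent potency can shift while recruitment is still building.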